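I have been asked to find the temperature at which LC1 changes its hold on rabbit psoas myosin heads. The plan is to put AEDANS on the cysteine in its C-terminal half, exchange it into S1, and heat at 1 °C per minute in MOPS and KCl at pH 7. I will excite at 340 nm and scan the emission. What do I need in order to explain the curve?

These labelled heads shift blue in a step when heated. My instinct is to call that burial and to expect red for a chain falling off. That fails here, because the free chain emits around 5 nm to the blue of the bound one. The most useful thing I can do is save some labelled LC1 before the exchange.

First I will gel-filter both preparations. Any unreacted dye left in the LC1 could make it look misleadingly red.

Next I will scan LC1 and unheated S1 several times each, with the same labelled cysteine, the same MOPS buffer and the same holder temperature. I am looking for only a few nanometres, so I need to know my scatter.

Then LC1 gets a full ramp by itself, in case warming changes its spectrum.

If it stays level with or redder than unheated S1 all the way, release alone cannot make my step, and I turn to burial or aggregation. If it is bluer anywhere, as I expect, both release and burial survive. That is all this control can say. It has been used on heads before, although without benchmarking against other methods.

Would pelleting help? Roughly half the light chain stays soluble when heated heavy chain is spun down, which makes release plausible. But the shift might come from dye buried on the half that stays behind. And nothing pellets until the heavy chain aggregates, so I could not get a release temperature that way. The step does not require large aggregates, but that leaves room for burial in soluble complexes.

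To write "release temperature", I need independent evidence that LC1 leaves during the step and that enough leaves to produce the whole shift. Unless I get both, I will hand over the midpoint as a thermal change around the label, naming release and burial as candidates.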